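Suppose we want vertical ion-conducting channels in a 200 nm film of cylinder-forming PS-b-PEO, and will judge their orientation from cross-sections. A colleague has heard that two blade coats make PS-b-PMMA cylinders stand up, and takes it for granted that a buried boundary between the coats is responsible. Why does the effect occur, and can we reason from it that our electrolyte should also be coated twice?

A cross-section records the combined result of deposition and annealing. If annealing erased deposition history, equally thick films would look alike. Yet on a neutral substrate, 160 nm of PS-b-PMMA gives random PMMA cylinders from one coat and vertical ones from two, even after 20 minutes at 250 °C. Inverse cylinders, made of polystyrene, go from vertical to horizontal. Coat count is therefore a variable in its own right.

The buried boundary is a hypothesis. It might let each layer start ordering separately, establishing an orientation that outlasts their merger. But a second pass also changes solvent exposure and drying, which may be what matters, and the final image would not distinguish these accounts.

Neither account supplies a prediction for PS-b-PEO, so vary coat count with everything else held constant. Make a few films each way at a measured 200 nm, checking that recoating largely preserves the first layer. Anneal them together and compare cross-sections. If they match, treat the routes as equivalent for this recipe. If they consistently differ, specify whichever count gives better vertical channels.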